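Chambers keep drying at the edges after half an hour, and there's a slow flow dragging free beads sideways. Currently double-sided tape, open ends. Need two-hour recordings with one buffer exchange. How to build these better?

Evaporation from the open ends is almost certainly causing both problems, so I'd keep the tape and add ports you can reseal.

Drill two 1 mm holes about 15 mm apart in the slide, using a diamond bit under water. Cut a 3 to 4 mm wide slot joining them in a single piece of tape, so it forms a closed gasket. Press the coverslip down firmly with a pipette tip until the tape looks uniformly clear, then seal the perimeter with VALAP (equal weights of Vaseline, lanolin and paraffin). This holds roughly 5 to 10 µl. After filling, cover each port with a coverslip fragment on a ring of vacuum grease.

For the exchange, slide both covers off, put buffer on one port and gently wick about five chamber volumes through from the other, never letting the inlet run dry. Use degassed buffer at stage temperature, since cold buffer releases bubbles as it warms. Reseal and allow five minutes to settle.

If you'd rather not drill, keep your current chambers and plug both ends with vacuum grease, clearing them for the exchange. That works well if you can take the slide off the stage. If you must keep the same field or a trapped bead, epoxy tubing into the ports and use a syringe pump at a few µl per minute, with valves closed on both sides during recording. Avoid nail polish on wet ends, as its solvents can harm proteins.

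Once sealed, glucose oxidase and catalase can acidify the sample if oxygen leaks in, so if you use a scavenger, consider pyranose oxidase. For motor assays, add ATP regeneration too.

Try a two-hour run with beads alone first. If free beads still move together while stuck ones stay put, look for a leak or bubble. If the stuck ones move too, that's stage drift, so let the microscope warm up for an hour.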